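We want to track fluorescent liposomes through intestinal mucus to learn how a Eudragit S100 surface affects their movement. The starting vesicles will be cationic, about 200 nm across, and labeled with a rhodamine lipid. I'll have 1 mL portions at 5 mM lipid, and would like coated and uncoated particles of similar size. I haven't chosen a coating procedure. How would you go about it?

The awkward part is that your particles start positive and finish negative. Like charges keep a suspension apart, so that protection is lost whenever part of the population converts ahead of the rest.

If you trickle vesicles into S100, the first will be coated while the last are still in the pipette, and the two will probably adhere when they meet. Spare polymer doesn't prevent it. Since mucus hinders larger objects, you could blame the coating for slow movement that really comes from clumping. Trying a few gentle rates won't necessarily expose this, because anything from 5 to 50 µL/s can give the same inflated size.

Measure the uncoated size, polydispersity and zeta potential first. Put 1 mL of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, on ice and stir at 1000 rpm. Inject your milliliter of vesicles in about four seconds, then stir for 30 minutes. Compare replicates with a slow addition and with one quick push, and adopt the rate that reproducibly stays nearest the starting size and polydispersity. Confirm the negative charge, and look for clusters by electron microscopy before tracking. If you find them, dilute the vesicles or stir harder, and separately try S100 on either side of 2.5 mg/mL. A tenth of that concentration can give visible aggregates, but going above 2.5 mg/mL isn't known to help.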